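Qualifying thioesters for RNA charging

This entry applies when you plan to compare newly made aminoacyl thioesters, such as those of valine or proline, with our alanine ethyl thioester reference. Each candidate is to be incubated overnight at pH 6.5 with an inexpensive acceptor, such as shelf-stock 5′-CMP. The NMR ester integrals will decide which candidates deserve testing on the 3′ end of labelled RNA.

Misleadingly small integrals arise when the acceptor carries a 5′-phosphate monoester. This group strongly suppresses diol acylation by our alanine reference, a penalty that RNA's terminus escapes.

1. Use unprotected cytidine. It reacts comparably to phosphodiesters, with very little 5′-acylation.
2. Combine 20 mM cytidine and 200 mM thioester in 0.5–1 M MES at a verified pH of 6.5. Keep the thioester's amine free, because N-acylation prevents reaction.
3. Acquire spectra after 18–24 hours at room temperature. Expect around 20–25% ester from the reference.
4. On each thioester's first run, compare cytidine, CMP and a short RNA duplex separately. Labs' results are not uniform, and a new thioester may behave differently.
5. Match your wording to the measurement. If your yields agree, “CMP underestimates terminal acylation” is sound, and you may call a raised diol pKa the likely cause. “CMP forms ester more slowly” claims too much from an endpoint, which also reflects hydrolysis.
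6. Screen on the duplex if cytidine differs markedly from it or gives appreciable 5′-ester. Otherwise, select candidates on cytidine and confirm them on the duplex, where pairing suppresses internal acylation.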